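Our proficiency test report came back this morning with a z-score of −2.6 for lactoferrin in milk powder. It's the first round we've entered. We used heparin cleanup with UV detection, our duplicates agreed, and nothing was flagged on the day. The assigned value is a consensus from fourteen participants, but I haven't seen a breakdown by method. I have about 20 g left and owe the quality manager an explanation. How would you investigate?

A score of −2.6 is a warning signal, and agreeing duplicates don't exclude bias. I'd suspect method differences or low recovery first, and investigate before using any powder.

1. Ask the provider for results by method and the assigned value's uncertainty. Heparin captures mainly undenatured lactoferrin, so other methods may read higher.
2. Check units, dilutions, moisture basis and the standard's purity and water corrections.
3. Compare your standard with an independent lot.
4. Run duplicate unspiked and spiked portions, keeping half the powder. Analyse a pellet re-extraction, flow-through, wash and second elution. Losses there call for more extraction, a lighter load or stronger elution. If recovery stays below 90%, try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 to aid release and capture. It may not help everywhere, so recheck recovery. Good spike recovery doesn't prove native protein was extracted.

If unresolved, send some to another heparin laboratory. Tell your quality manager the cause is unconfirmed, and that you'll assess routine results and enter the next round.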